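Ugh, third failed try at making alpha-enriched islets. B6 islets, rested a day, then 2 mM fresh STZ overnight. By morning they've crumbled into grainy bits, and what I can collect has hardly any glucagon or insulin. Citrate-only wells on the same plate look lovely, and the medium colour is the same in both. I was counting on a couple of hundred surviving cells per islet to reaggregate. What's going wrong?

My best bet is that 2 mM overnight is killing your alpha cells too. STZ favours beta cells because it enters through GLUT2, but in intact mouse islets the overnight window is narrow: around 1 mM can be selective, while 1.5 mM can kill nearly everything. Whether that's direct toxicity or islet collapse is unclear. Your controls argue against citrate or pH.

The threshold may differ in your hands, so compare vehicle, 0.5, 1 and 1.5 mM for 16 hours. Alternatively, try 0.5, 1 and 2 mM for 30 to 60 minutes in low-glucose buffer. Wash well and allow 48 hours' recovery in complete medium. Choose the condition with the best glucagon retention per starting islet and a clear insulin drop.

Killing the beta-cell core also leaves any survivors as single cells and tiny clumps that picking or gravity settling misses. Collect all the medium plus a rinse, spin at 300 g for 5 minutes in BSA-coated tubes, and check the well for attached cells. Disperse a sample, stain with a fixable viability dye, then fix and stain for glucagon. Live alpha counts close to vehicle mean you've spared them, while a big drop means the treatment is too harsh.

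A couple of hundred survivors is also optimistic, since a 1,000-cell islet starts with only 100 to 200 alphas. Budget for perhaps 50, pool islets, and reaggregate 500 to 1,000 live cells per low-attachment U-bottom well after washing away debris.

If no dose is selective enough, sort dispersed untreated islets, ideally from an alpha-cell reporter line.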